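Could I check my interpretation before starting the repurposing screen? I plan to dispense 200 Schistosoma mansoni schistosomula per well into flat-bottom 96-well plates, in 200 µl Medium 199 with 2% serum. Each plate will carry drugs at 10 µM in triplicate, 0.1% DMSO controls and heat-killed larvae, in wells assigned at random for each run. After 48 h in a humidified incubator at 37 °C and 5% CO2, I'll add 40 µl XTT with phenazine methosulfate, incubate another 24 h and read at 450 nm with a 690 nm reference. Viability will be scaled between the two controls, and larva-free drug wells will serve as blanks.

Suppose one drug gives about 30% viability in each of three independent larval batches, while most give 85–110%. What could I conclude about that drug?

You could conclude that the drug is a reproducible hit: at 10 µM it cuts the larvae's XTT-reducing activity to about 30% of the range between heat-killed and DMSO controls.

I did wonder about well position, since three days at 37 °C gives the outer wells time to evaporate and any unevenness across the plate could shift absorbance. But for that to explain your result, this drug's wells would have to land in badly affected spots in all three runs, while the controls and other drugs mostly escaped. You reassign positions at random each time, so that is very unlikely. The size is wrong too. With 200 µl in a humidified incubator, I'd expect edge effects of roughly 10–20% at most, and the 85–110% spread of your other drugs already includes whatever position contributes. A fall of 70 points is far outside that.

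The other controls support the same reading. The larva-free blanks account for drug colour and direct reduction of XTT, the DMSO wells account for solvent, and three independent batches rule out one fragile preparation.

I'd report it as about a 70% reduction in metabolic viability after 72 h of total exposure, since the drug stays in during the XTT step. That figure covers both killing and metabolic suppression of surviving larvae. Go ahead with the screen as designed, and take a drug like this on to a dose-response curve with microscopic scoring.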